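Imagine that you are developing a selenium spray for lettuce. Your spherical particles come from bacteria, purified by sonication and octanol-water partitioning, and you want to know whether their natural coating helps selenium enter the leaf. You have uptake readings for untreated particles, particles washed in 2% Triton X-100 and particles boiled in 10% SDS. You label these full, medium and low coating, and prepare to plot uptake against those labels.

That plot could credit the coating with an effect of clumping. Triton takes off less of the lipid-rich cap than boiling SDS, yet your middle group may be the most aggregated. Nor can you trust SDS to hold size constant. Sometimes diameter barely moves, and sometimes it climbs as cap is lost, even with the same strain. We do not know why.

So replace your labels with two sets of measurements, made in triplicate on three batches. First, pellet the particles, set the supernatant aside, and assay bound lipid, protein and carbohydrate per milligram of dry particles. One minus treated over untreated gives each fraction lost. Second, measure diameter, polydispersity and zeta potential in water, and search several electron microscope fields for clusters.

Now plot uptake against composition and against size. If both changed together, you cannot attribute the effect to the coating alone. And since experience with these detergents varies between laboratories, let your own measurements tell you which group clumped most.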